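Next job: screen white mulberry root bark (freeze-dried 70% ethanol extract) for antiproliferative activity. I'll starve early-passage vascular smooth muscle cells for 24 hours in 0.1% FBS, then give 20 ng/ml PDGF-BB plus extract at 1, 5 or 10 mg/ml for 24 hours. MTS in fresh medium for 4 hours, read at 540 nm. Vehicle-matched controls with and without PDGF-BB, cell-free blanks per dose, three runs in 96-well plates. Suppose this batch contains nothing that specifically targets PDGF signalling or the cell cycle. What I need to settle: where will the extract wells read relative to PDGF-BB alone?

MTS reports the reducing activity of living cells, so it falls whether cells stop dividing or are damaged. Whether damage matters here depends on dose. Crude extracts are usually screened at roughly 10–100 µg/ml, and my range of 1,000–10,000 µg/ml is far above that.

A 70% ethanol extract of mulberry root bark contains prenylated flavonoids and related phenolics, which can injure membranes and mitochondria at tens of micromolar. If these make up just 1% of the extract, with molecular weights around 400–700, I would be adding roughly 15–25 µM at the lowest dose and 150–250 µM at the highest. The cells are starved, and 0.1% serum offers little protein to bind these compounds. Substantial toxicity is likely.

Fresh medium and cell-free blanks deal with most extract colour and direct dye reduction, while vehicle controls cover the solvent. None separates death from arrest. A reading well below the unstimulated control would point to injury, since merely blocking PDGF should bring the signal back to about that baseline. I should retest at about 1–100 µg/ml, with extract-only cell wells, a live/dead stain and EdU incorporation.

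As planned, the extract wells will very likely read below PDGF-BB alone, and at 5 and 10 mg/ml probably below the unstimulated control, possibly near blank. That fall will reflect nonspecific toxicity, even though it resembles strong antiproliferative activity.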